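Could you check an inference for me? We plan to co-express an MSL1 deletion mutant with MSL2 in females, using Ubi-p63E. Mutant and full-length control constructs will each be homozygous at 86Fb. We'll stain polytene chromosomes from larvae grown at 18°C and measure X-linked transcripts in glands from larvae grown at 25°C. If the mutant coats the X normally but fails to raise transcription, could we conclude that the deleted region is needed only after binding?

Position effects are the usual objection, but your common landing site takes care of that. I'm more concerned that the mutant would pass one test and fail another under different growing conditions. When conditions shift a protein's abundance, a weakened version can succeed wherever it is plentiful.

Your mutant might bind poorly, yet coat the X in cool larvae through sheer quantity. You would then mistake a binding defect for an activation defect.

That is a real possibility, because MSL1 and MSL2 driven together by Ubi-p63E at 86Fb reach higher levels in females at 18°C than at 25°C, contrary to what GAL4/UAS users expect. Nobody knows why, and your deletion needs checking directly. Blot female glands for both proteins at each temperature, using twofold dilutions to estimate the difference. Then stain mutant and control chromosomes from 25°C larvae, and draw your conclusion only if binding is still normal at the temperature where activation fails.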